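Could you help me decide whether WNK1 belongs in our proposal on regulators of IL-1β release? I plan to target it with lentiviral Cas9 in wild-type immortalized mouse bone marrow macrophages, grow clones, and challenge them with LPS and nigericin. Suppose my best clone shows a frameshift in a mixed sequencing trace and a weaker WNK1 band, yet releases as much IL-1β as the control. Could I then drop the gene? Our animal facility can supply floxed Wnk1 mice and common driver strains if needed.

Keep the gene for now. That clone would probably be heterozygous, and its response would not tell you what complete loss does. Editing and cloning fail to recover Wnk1 nulls from these macrophages when their NLRP3 inflammasome is intact, so picking more clones is a poor investment. Parents lacking NLRP3, ASC or caspase-1 give about one null in five, but they also lose the response you want to measure.

Here is what I would do.

1. Use the floxed mice and skip cloning. Differentiate primary macrophages from homozygous floxed CreERT2 animals and give them 0.02 mg/mL 4-hydroxytamoxifen for 48 hours. Alternatively, culture bone marrow macrophages from homozygous floxed LysM-Cre animals in the standard way.
2. Confirm WNK1 depletion by immunoblot alongside identically handled Cre-negative cells.
3. Prime and stimulate promptly. Both routes work for short assays, but long-term growth is not established.

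WNK1 loss increases inflammasome activation in stimulated macrophages, so your clone could lead you to discard a real regulator. Base the proposal on the Cre-deleted cells.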